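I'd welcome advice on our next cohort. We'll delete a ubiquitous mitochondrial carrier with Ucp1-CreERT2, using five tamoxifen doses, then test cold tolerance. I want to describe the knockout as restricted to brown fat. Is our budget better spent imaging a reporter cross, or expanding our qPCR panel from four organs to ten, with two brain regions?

Either panel tests exclusivity only where someone thought to look. Identity markers are often shared beyond those places, and the intended cells then inherit their companions' properties. Immunologists meet this in mouse colon, where the standard dendritic cell markers also capture certain macrophages and distort the functions measured.

Your driver is the marker, and ten organs could leave you just as falsely reassured as four. Ucp1-CreERT2 can recombine in a few choroid plexus cells while hypothalamus, striatum and peripheral organs show no mRNA loss. Whether that affects cold tolerance is unknown.

Pay for the imaging. Give Rosa26-tdTomato carriers the same five doses at the same age and temperature, alongside Cre-negative and uninduced controls. Survey widely, including intact plexus, then dissect fluorescent sites for PCR of your recombined allele. Mention the plexus explicitly in the paper.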